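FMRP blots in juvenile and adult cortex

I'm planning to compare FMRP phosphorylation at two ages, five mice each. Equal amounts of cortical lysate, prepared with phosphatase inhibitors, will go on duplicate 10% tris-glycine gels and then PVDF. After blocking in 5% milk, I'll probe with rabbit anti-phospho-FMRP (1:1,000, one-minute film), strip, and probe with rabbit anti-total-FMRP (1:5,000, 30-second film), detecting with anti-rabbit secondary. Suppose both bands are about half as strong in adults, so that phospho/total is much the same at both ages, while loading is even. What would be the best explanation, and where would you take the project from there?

With even loading, a halving of both bands points to less FMRP, with the phosphorylated pool falling in proportion.

Both primaries are rabbit, so could phospho-antibody that survived stripping make the total blot merely echo the first? If total FMRP were really unchanged, leftover antibody would have to supply nearly all of the second signal for that band to halve as well. Even if it supplied half of the juvenile band, the adult band would still be about 75% as strong. Here, stripping should remove most of the first antibody, and whatever remains gets only half the original exposure, alongside a fresh total antibody. A faint remnant could nudge the ratio, but it would not plausibly produce matching twofold drops.

The best explanation is therefore that cortical FMRP abundance falls by about half between the two ages, while relative phosphorylation at this site stays much the same. The ratio does not tell you the absolute fraction phosphorylated, but it gives no reason to pursue a developmental change in kinase or phosphatase activity.

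I would take the project towards what lowers the protein. Add intermediate ages to locate the decline, and immunostain sections to see whether it is general or concentrated in particular layers or cell types. Then measure Fmr1 mRNA by RT-qPCR: a parallel fall would point to transcription or RNA stability, whereas steady mRNA would direct you to translation or protein turnover.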